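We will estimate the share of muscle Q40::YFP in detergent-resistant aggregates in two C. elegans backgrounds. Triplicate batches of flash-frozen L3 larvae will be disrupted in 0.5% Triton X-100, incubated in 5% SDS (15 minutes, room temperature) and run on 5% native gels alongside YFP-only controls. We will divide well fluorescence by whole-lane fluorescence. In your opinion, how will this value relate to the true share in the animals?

The first question is whether unheated SDS could leave ordinary complexes intact and inflate the well signal. At 5%, SDS is in large excess and dissociates most noncovalent assemblies within minutes, whereas polyglutamine fibrils resist it. A surviving complex would also have to be enormous to remain in the well of a 5% gel, and would have to carry a substantial share of the Q40::YFP. That is unlikely. Trapping in poorly disrupted carcasses would appear in the YFP-only controls too.

The second question is whether fluorescence tracks protein equally in both fractions. The folded YFP barrel generally tolerates SDS at room temperature in neutral to mildly alkaline buffer, which is why omitting heat is appropriate. Dense packing may dim aggregates somewhat, and loose material can escape from wells. As a rough illustration, losing 20% of the aggregate signal would turn a true share of 30% into about 26%, a modest bias that should be similar in both backgrounds.

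The ratio should therefore approximate the true detergent-resistant share, perhaps slightly on the low side, and provide a sound comparison between backgrounds. This assumes that uncleared lysate is loaded, the wells are imaged without rinsing or saturation, and the YFP-only wells are essentially empty.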